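A component supplied in excess can make unlike things look alike. Microscopists meet this when locating hepatitis B core protein in cultured liver cancer cells. Certain mutants gather in the nucleus, but a generous dose of a second plasmid, encoding polymerase, tends to keep them in the cytoplasm like wild type, possibly by drawing them into complexes. The dose chosen for convenience ends up shaping the result.

Exercise.

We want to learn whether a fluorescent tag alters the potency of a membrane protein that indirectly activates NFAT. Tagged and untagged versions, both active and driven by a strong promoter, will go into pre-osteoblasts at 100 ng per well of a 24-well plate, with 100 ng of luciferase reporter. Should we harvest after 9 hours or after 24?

Solution. This comparison also rests on a liberally supplied component. The tagged version corresponds to the core mutant, and luciferase output to its location. Here, though, the surplus is the tested protein itself, so that is what we must restrain, and no shared mechanism is implied.

By 24 hours, variants about threefold apart can give matching signals, probably through saturation. A tag that changes potency could thus be passed as harmless.

Choose 9 hours, since indirect signalling is not reason enough to wait. Treat that time as a starting point, as the evidence is thin. Confirm that both signals exceed a neutral control and are still increasing, and blot for equal abundance. Move somewhat later if they lie near baseline, or cut the effector dose if they have already levelled off.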